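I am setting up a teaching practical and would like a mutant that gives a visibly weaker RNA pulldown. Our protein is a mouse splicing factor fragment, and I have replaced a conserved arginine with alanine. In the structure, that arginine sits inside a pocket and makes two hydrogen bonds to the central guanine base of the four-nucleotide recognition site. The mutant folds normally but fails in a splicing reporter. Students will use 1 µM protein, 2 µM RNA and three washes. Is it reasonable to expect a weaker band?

Your arginine reads a base from inside a pocket, so it probably supplies much of the grip on this short site. Mutant bands tend to stay strong when the lost contact is one of many along the backbone in a long, high-affinity channel, with reagents well above the dissociation constant. Your fragment has no such channel to fall back on. Expect a weaker band and proceed with the ordinary comparison.

1. Incubate equal amounts of the two proteins with the same batch of RNA beads, and include beads without RNA to show background.
2. Give every tube the same three timed washes. Losing a central contact is likely to speed release, so uneven timing would distort the comparison.
3. Run inputs beside eluates, subtract background and express each recovery as a fraction of input.
4. Try the protocol once before class, because point-mutant pulldowns do not behave alike in every lab.

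If the mutant lane is faint, students can conclude that the substitution impairs binding to this RNA.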